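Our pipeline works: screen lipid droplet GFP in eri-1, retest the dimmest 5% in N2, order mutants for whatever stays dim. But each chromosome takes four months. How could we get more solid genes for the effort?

I'd change the N2 retest first. It asks a hit both to repeat and to work under weaker RNAi, so you're probably discarding real genes that would have clear mutant phenotypes. Retest in eri-1 instead, in triplicate with vector controls on every plate, and use N2 only to help rank them. Start with the clones that failed in N2 on your finished chromosomes, since that could give you more genes in a few weeks with no new screening.

Check those failures for any that went brighter in N2. A few hits can truly reverse, possibly because knockdown in eri-1 is deeper or reaches neurons. Retest them in both strains side by side, each against its own vector control, and keep those that repeat as a separate class whose mutants could be bright or dim.

Next, loosen the 5% cutoff. A single noisy measurement misses moderate effects, and retesting is cheap beside screening. Score each well against its plate median, retest the next 5% from one chromosome, and keep going down the list while the confirmation rate justifies it.

Then be stricter before ordering. Sequence the inserts, flag small or delayed animals, and counterscreen against an unrelated GFP in the same tissue, since enhanced RNAi strains are prone to transgene silencing. Confirm the fat change with fixed Oil Red O, and try a second, nonoverlapping RNAi fragment for your favourites. Order mutants for what survives, including a handful that only scored in eri-1 to see whether that class pays off. Outcross them, or use CRISPR where there's no good allele.

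To shorten the four months, find the slowest step. If it's imaging, score 96-well plates at low magnification and save droplet measurements for retests. If it's crosses, stain the mutants directly while starting the next chromosome. If you don't need genome coverage, a sublibrary of intestinal or metabolic genes should give more hits per plate, at the cost of fewer surprises.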